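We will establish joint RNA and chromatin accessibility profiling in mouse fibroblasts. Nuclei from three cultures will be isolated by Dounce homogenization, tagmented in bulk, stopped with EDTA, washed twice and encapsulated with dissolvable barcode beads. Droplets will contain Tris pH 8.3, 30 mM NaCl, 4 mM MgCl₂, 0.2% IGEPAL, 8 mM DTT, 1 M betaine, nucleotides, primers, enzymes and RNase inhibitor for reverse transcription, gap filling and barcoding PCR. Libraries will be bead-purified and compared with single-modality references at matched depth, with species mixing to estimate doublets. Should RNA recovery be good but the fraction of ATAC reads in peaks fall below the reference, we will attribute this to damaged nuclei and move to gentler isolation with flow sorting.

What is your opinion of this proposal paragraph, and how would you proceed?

A low fraction of reads in peaks tells us that background fragments were made, so we should ask when that could happen. Douncing can damage nuclei and disturb chromatin before tagmentation, making the proposed explanation plausible. Good RNA recovery argues mildly against severe rupture, without excluding it. Matched depth takes care of unequal sequencing, and doublets mostly combine two accessible profiles, so neither is a strong alternative.

Now let's follow the transposase. EDTA stops Tn5 by binding magnesium, but it does not destroy the enzyme or reliably strip it from chromatin. Complexes that have already inserted their adapters are spent. However, unreacted, loaded complexes can remain bound inside nuclei through two washes, which also remove the EDTA. We then supply 4 mM magnesium and warm the droplets for reverse transcription. Nucleotides bind some of that magnesium, but probably leave enough for transposition.

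Meanwhile, detergent and warmth, possibly helped by DTT and betaine, can loosen nuclear structure and expose previously protected DNA. Any surviving Tn5 could then insert adapters outside the original accessible sites before PCR heating inactivates it. Those fragments would be gap-filled and barcoded along with the real ones. We would see good RNA and poor peak enrichment even from excellent starting nuclei, and gentler isolation with sorting would leave the cause in place. Species mixing would miss it because the background arises within each droplet, and the ATAC-only reference never undergoes this incubation.

I would proceed, but replace the automatic attribution with one diagnostic comparison. We split a batch of washed, tagmented nuclei, denature Tn5 immediately in one portion, and give two others a mock reverse transcription incubation, one with magnesium and one with excess EDTA, before identical purification and amplification. Magnesium-dependent deterioration would point to renewed transposition, whereas poor enrichment throughout would point upstream, including to isolation. I am fairly confident that the paragraph risks a misdiagnosis, though less sure how much active Tn5 survives washing.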